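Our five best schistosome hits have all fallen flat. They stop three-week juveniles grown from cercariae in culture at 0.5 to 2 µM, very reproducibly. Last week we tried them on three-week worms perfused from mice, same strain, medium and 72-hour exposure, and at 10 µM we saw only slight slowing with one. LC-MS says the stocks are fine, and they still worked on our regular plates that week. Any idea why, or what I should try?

Most likely your hits depend on a weakness of cultured worms. Juveniles grown in vitro lag behind mouse worms in size, gut and tegument development, so the same age doesn't mean the same stage. Less likely, carried-over blood or greater worm mass is soaking up compound.

Run both types side by side, well washed, with fewer mouse worms per well. Your 10 µM is only 5 to 20 times the active dose and the gap could be much wider, so go to 100 µM or beyond if soluble, with matched DMSO. Read through day five, and include mefloquine as a control, since praziquantel is weak against juveniles.

Measure compound in the medium and washed worms by LC-MS. Depleted medium suggests binding or metabolism, low worm levels suggest poor uptake or efflux, and similar levels suggest different biology.

If the gap holds, pursue the one that slowed them, and bring mouse worms earlier into your screen.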